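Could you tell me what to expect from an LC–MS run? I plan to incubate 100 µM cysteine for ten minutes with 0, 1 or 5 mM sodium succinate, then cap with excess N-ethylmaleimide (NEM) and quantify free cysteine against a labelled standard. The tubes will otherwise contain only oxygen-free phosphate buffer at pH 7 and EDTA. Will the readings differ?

You're adding a metabolite and then using a reagent that consumes your analyte. That combination can inflate a result, because any loosely held reserve gets emptied into the same signal. It happens with pyruvate, which stores cysteine in a reversible adduct that NEM unloads, disguising a loss of free cysteine.

Making that reserve, though, takes a reactive aldehyde or ketone. Succinate is neither, your buffer supplies none, and there are no cells or enzymes to produce one. The cysteine you cap will have been free already.

Expect about 100 µM at all three succinate levels. Add the NEM as planned, divide the Cys–NEM area by that of your labelled standard, and report the calibrated result as free cysteine.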